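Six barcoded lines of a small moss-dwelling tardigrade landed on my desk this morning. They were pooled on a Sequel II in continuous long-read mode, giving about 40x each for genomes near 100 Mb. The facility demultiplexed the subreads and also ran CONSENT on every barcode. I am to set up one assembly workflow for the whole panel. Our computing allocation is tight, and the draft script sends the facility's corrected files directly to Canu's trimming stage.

I need to point Canu at each barcode's raw subreads and budget for its own correction. Pooling on this instrument changes nothing important, because these are still noisy reads. The scripted shortcut risks an NGA50 more than ten times lower and assemblies lacking perhaps a third of their sequence. All six could fail alike, so agreement between lines would reassure me falsely.

To economize, I'll pilot on one complete real line. A toy genome or simulation would be cheaper, but could miss the failure and misrank the assemblers.

The pilot gets three arms: full Canu, CONSENT followed by miniasm, and raw miniasm followed by polishing. I need the third because miniasm can also suffer from prior correction. A good second arm would still tell me nothing about using those files in Canu.

I'll score contiguity, misjoins and base accuracy, and see whether total sequence and sequence in contigs above 50 kb each approach 100 Mb. Little is established across organisms, so I'll repeat the length checks on every line after choosing the workflow.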